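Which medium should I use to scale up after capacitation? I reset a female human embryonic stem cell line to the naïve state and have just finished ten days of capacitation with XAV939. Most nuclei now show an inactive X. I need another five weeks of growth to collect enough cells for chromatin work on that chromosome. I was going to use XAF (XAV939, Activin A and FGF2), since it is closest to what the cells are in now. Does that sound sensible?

Use E8 instead. A newly inactivated X can erode, meaning that it loses XIST and its silencing starts to break down. XAF looks safer because it continues Wnt inhibition, but that does not protect the chromosome. Expect XIST to fade in XAF and disappear by about seven weeks, whereas in E8 it should largely persist over that time. The cause is unknown, and the media differ in too many ways to blame XAV939.

Here is how to proceed.

1. Bank cells now, and save RNA and fixed coverslips as your baseline.
2. Move the rest into E8 on Geltrex in 5% oxygen, and feed daily.
3. Passage with 0.5 mM EDTA or TrypLE, adding 10 µM ROCK inhibitor for 24 hours. Whether these handling details affect erosion is untested.
4. Compare XIST with baseline by qPCR every few passages. Naïve cells express it too, so this alone cannot prove inactivation.
5. Combine H3K27me3 staining with XIST and XACT RNA-FISH at baseline, around three weeks and at harvest.
6. Count an XIST cloud overlapping an H3K27me3 domain as an inactive X. Count loss of both, with biallelic XACT, as erosion. Biallelic XACT alone is no reason to reject cells, because a newly inactivated X can retain it. Neither falling bulk XACT nor a normal karyotype rules out erosion.
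7. Harvest as soon as you have enough, and go back to the bank if the eroded fraction keeps climbing.

The evidence for this choice is thin, and at late times it rests on bulk XIST. You can check your line by splitting this batch between the two media and following the eroded fractions. E8 will not repair erosion or prevent it forever. If you intend to interpret gene dosage, confirm silencing by nascent RNA-FISH without assuming random inactivation. Avoid these cells for work needing intact imprints, since resetting erases most of them.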